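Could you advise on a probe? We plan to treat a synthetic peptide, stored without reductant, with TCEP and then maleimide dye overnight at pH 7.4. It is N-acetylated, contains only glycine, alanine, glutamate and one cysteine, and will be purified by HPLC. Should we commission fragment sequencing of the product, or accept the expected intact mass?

Long treatments invite reactions at other susceptible groups, much as acid deprotection can also swap bromine for chlorine on an electron-rich ring. In proteins, a cysteine dimer can resist TCEP and need 10 mM DTT, while prolonged labeling puts dye on lysines. That probe may still report binding, hence the need for a nonreducing gel and peptide mapping.

Such mislabeling requires amines, however. Your peptide has no lysine and its amino terminus is capped. Any remaining dimer would merely cost yield.

Accept the intact mass. Label as planned, collect the HPLC peak whose mass matches one peptide plus one dye, and use it. The cysteine is the only available site.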